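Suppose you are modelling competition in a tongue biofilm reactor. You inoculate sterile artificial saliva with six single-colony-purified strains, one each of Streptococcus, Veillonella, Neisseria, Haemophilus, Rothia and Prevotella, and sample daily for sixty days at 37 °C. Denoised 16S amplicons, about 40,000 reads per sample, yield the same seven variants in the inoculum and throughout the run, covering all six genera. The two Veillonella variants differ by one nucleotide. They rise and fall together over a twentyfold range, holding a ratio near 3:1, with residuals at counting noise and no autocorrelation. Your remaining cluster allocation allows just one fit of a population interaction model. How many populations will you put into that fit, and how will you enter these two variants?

You put in six purified strains and recovered seven variants, with the extra one already present in the inoculum. The issue is whether the two Veillonella variants belong to different cells or sit in the same genome.

Bacteria commonly carry several ribosomal RNA operons, and the copies need not be identical. Veillonella typically has about four, so one copy differing by a nucleotide would give a 3:1 ratio. That ratio would hold however much the population grew or shrank, leaving only sampling noise, which is just what you describe.

A second Veillonella lineage could have slipped through purification, but it would then have to track the first for sixty days across a twentyfold range. Even a small fitness difference should produce a trend, and appreciable drift would leave autocorrelated residuals. Two effectively neutral lineages in a large population could stay in step, but that requires both a mixed starting culture and a coincidental ratio. These data could not distinguish their interaction coefficients anyway.

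A mutation arising in the reactor is excluded by the inoculum sample. A reproducible sequencing error is unlikely to account for a quarter of one organism's reads after denoising, and it would also mean there was only one population. Tight cross-feeding is a poor explanation too, since ecological coupling should allow some lag or wobble during changes this large.

Entering the variants separately would give the model two almost perfectly collinear predictors. You would spend your only fit estimating parameters that cannot be separated, and might read their shared movement as an interaction.

I would fit six populations, summing the two Veillonella counts in each sample before any normalization or transformation. If you convert reads to cell abundances, apply the total operon copy number once to that sum. I am very confident that six is right for this fit, and only slightly less sure that differing operons within one genome are the explanation.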